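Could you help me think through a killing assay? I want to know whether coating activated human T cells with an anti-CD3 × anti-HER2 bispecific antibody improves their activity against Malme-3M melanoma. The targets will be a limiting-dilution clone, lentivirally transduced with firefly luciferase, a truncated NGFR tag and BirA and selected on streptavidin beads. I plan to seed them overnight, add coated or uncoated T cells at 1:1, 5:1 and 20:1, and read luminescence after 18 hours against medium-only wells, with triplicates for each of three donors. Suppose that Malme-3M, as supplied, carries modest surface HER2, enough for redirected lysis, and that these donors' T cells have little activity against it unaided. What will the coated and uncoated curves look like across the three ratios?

Let's start with what we divide by. Each T cell well is compared with the same clone in medium alone, so brightness per cell and baseline growth largely cancel. The tag and BirA are present in both arms, and neither gives T cells an obvious reason to respond within 18 hours.

What doesn't cancel is any difference between our clone and the parental line, because only the coated arm depends on HER2. Could transduction and cloning have changed it? Luciferase, truncated NGFR and BirA have no expected route to suppressing HER2, and the beads select for the biotinylated tag. We could pick a dimmer clone by chance, but redirected T cells need little antigen. A twofold difference might shift the curve, whereas erasing the effect would take a nearly negative or unusually resistant clone, which is unlikely. Staining clone and parent side by side would show how representative it is.

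We should also ask what else T cells bring that medium doesn't. At 20:1 they consume nutrients, and coated cells, once engaged, release cytokines that can slow the targets. That part wouldn't fully cancel against uncoated cells, so we could count some growth arrest as killing. However, Malme-3M grows slowly, so even complete arrest for 18 hours would explain only a modest loss of signal, well short of what we expect from lysis.

So we should see the curves separate clearly. Uncoated cells should stay low and fairly flat, at roughly 0 to 10% killing at 1:1, creeping up to perhaps 10 to 25% at 20:1. Coated cells should climb with dose, as rough estimates to 15 to 35% at 1:1, 40 to 70% at 5:1 and 65 to 90% at 20:1, where they may begin to plateau. Raw luminescence will show the mirror image. Donors will differ in magnitude, but we expect coated cells to win in all three, most clearly at the two higher ratios.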